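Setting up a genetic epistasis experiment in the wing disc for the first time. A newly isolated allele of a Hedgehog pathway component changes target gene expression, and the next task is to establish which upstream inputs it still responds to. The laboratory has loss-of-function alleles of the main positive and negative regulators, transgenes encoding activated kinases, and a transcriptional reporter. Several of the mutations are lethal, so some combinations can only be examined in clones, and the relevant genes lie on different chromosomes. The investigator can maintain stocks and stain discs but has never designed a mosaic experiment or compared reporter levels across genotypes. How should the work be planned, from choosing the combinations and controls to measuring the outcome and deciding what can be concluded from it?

Start with a small grid, comparing the new allele with wild type in each of four conditions: unperturbed, without smo, without a negative regulator such as ptc or cos2, and with activated kinase. Testing the kinase in smo clones removes endogenous Hedgehog input. The wild-type series shows that each manipulation works.

Draw every cross first, and allow two to three months for stock building. Each lethal mutation needs an FRT on its own arm, such as FRT40A for smo or FRT42D for ptc and cos2, opposite a matching marked chromosome. Use hs-FLP and larval balancer markers such as Tubby. MARCM is better when the transgene must be confined to clones. Keep allele and reporter dosage constant.

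Heat shock for an hour at 37°C, two to three days after egg laying, and dissect wandering larvae. Pilot this with the controls. Stain genotypes together and image at identical, unsaturated settings. Measure anterior pouch clones away from the border, subtract background and normalise to a wild-type stripe. Border clones are the place to test loss of Hedgehog response. Aim for ten discs per genotype from two crosses, treating discs as replicates.

A change means the allele still responds to that input. No change suggests independence only if the control responded and the reporter had room to move. Use nulls wherever possible, and remember that epistasis doesn't establish direct interaction.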